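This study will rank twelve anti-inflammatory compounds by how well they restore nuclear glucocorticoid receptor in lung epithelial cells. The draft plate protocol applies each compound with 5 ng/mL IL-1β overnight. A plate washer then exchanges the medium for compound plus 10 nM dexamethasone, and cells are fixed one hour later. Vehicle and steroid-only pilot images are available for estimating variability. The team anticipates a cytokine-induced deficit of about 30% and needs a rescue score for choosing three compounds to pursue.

**Protocol amendment.** The challenge medium will also contain 5 ng/mL IL-1β. The anticipated deficit applies when cytokine is present overnight and throughout the steroid hour. With the drafted exchange, expect nearly the steroid-only signal even without a compound. Rescue scores would then divide by almost zero and rank noise.

**Assay qualification.** Before screening, we will run steroid-treated wells with cytokine in neither phase, overnight only, during challenge only, and in both phases. All will receive identical washes, alongside vehicle and cytokine-only controls. We expect roughly 100%, 100%, 100% and 70%, respectively. These expectations have a narrow evidence base, so screening will begin only once continuous exposure gives a reproducible deficit in our cells.

**Primary score.** Rescue will equal 100 × (X − C) / (S − C). Here S is nuclear intensity with steroid alone, C is intensity with steroid and continuous cytokine, and X adds compound to that condition. IL-1 receptor antagonist at 1 µg/mL will be the positive control.

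**Selection.** We will rank mean rescue across independent experiments, report confidence intervals, and confirm the leaders by fractionation and immunoblotting.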